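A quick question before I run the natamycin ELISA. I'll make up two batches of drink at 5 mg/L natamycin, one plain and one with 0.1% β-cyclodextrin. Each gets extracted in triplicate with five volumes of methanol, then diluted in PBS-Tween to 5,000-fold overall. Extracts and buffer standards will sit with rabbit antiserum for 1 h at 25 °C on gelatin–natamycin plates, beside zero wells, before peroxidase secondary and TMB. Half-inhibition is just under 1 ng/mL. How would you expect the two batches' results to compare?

If this comparison misled you despite good standards and zero wells, the natural suspect would be cyclodextrin holding natamycin away from the antibody, since neither control contains it. That would make the cyclodextrin batch read low.

The concentrations argue against it. Your 0.1% β-cyclodextrin is about 0.9 mM, enough to complex some natamycin in the drink, but methanol weakens inclusion and the full dilution leaves only about 0.18 µM. Hiding even a tenth of the natamycin would then require an association constant near 6 × 10^5 per molar. At a more realistic rough value of 10^2–10^4 per molar, less than 0.2% is bound. These complexes also exchange quickly compared with your one-hour incubation, and the antibody binds far more tightly.

Cyclodextrin could also protect natamycin from light or acid, producing a real difference after storage, but that should be negligible in fresh batches kept out of strong light. Residual methanol is only about 0.1% and is the same in both.

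I would expect the two batches to agree within assay error. Both reach the assay at about 1 ng/mL, so they should give slightly more than half inhibition and back-calculate to about 5 mg/L, subject to the same extraction recovery. You can run it as planned.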